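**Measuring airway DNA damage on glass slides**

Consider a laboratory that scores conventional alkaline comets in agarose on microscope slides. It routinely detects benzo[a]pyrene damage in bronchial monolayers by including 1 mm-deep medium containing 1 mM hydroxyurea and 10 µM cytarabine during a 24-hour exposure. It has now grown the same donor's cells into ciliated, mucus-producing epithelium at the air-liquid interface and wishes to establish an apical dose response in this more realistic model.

The inhibitor concentrations must be chosen afresh. Hydroxyurea and cytarabine stall repair synthesis, making excised adducts visible as strand breaks. Differentiated epithelium tolerates less of this treatment than monolayers do, and the customary amounts lengthen control tails at the expense of sensitivity. Trapped spontaneous repair may contribute, although the reason for the difference is unknown. Because these breaks form in culture, slides are affected just as microwell chips are.

Center a titration on 0.25 mM hydroxyurea with 2.5 µM cytarabine, supplied basally throughout exposure. Include zero, half, double and four times that mixture. At each strength, treat washed apical surfaces with vehicle or roughly 0.57 µg/cm² benzo[a]pyrene, calculating surface dose as concentration times volume divided by area. Much smaller doses may fail even though monolayers respond to them.

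Select a noncytotoxic mixture that exposes the benzo[a]pyrene response while holding control medians no higher than 20–30% tail DNA. These figures derive from limited CometChip experience and need confirming on slides. The final dose series should include inhibited and uninhibited arms, each with its own vehicle.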